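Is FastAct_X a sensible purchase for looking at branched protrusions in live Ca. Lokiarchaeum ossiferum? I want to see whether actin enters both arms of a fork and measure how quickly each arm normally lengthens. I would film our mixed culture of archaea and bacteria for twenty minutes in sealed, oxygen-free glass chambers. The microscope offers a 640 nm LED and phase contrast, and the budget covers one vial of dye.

Spend the money on the original FastAct. It shows actin in the bodies and moving protrusions of live L. ossiferum, which FastAct_X and SiR-actin hardly label at all.

Mix the stock into the culture at 1:1,000 and seal it anoxically for a minimum of three hours. Use plain glass, as poly-L-lysine slows these cells. Image every 15 seconds with 50 ms exposures at 25% LED power. Before interpreting a glowing fork, make sure that the bacteria and a no-dye sample are dark.

Time the arms in a separate, unstained chamber by phase contrast. In this species, protrusions keep rearranging during FastAct imaging, but their measured growth is only about half as fast, so even a lively movie understates normal speed.

A follow-up comment asks, "What actually slows them, and would knowing change your advice?"

It could be the dye, the light, the incubation or a difference between samples, and that remains unresolved. Knowing would help you adjust the fluorescence protocol, but filming untreated cells bypasses that protocol altogether. Buy FastAct for the fork images, and measure lengthening without it.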